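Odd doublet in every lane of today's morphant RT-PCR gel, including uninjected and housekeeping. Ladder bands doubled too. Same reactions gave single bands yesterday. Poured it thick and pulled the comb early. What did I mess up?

Pulling the comb early is almost certainly what did it. Soft agarose tears or slumps, leaving misshapen wells, so the DNA enters the gel from two slightly different starting positions. The doubled ladder tells you that the fault is in the gel or the run, and your PCRs should be fine.

The thickness may have contributed. Bands can tilt through the depth of a thick gel, especially if it runs warm or is barely submerged, and from above their top and bottom edges look like two bands. If you still have the gel, cut out a lane lengthwise and lay it on its side on the transilluminator, where any slant or damaged well should show.

Just rerun the same reactions. Pour a level gel 3 to 5 mm thick, using 1.5 to 2% fully dissolved agarose for typical RT-PCR products, with the comb about 1 mm clear of the tray. Give it 30 to 40 minutes to set, then cover it with buffer before lifting the comb straight up, which helps stop suction from tearing the wells. Use the same batch of fresh 1x buffer for gel and tank, with about 3 mm over the surface. Load 5 to 10 µl without touching the well bottoms, and run at about 5 V per cm between the electrodes. If sample is short, run the ladder alone first.

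In the unlikely event that the ladder still doubles, load half as much on a gel without stain and post-stain it, since in-gel dyes such as GelRed can distort bands. After that, try another tank.

Don't score splicing or knockdown from today's image, because the doubling could hide a small real shift. Once the ladder and housekeeping bands are single again, you can read the morphant lanes as usual.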